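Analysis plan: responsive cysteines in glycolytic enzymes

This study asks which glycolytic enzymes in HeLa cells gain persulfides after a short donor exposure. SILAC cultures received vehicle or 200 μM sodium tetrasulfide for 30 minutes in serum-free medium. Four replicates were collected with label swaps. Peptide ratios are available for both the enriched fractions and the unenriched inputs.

Proceed with the standard comparison against vehicle. Divide cysteine peptide ratios by the input's median non-cysteine ratio, and require quantification in three replicates. Call increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios, trusting sparse hits only after multiple-testing correction.

An extra donor pilot matters for brief NaSH or Na₂S exposures, which may induce nothing detectable, although laboratories report mixed outcomes. These cultures received a polysulfide, which modifies thiols directly and is itself the usual positive control. Confirm the response in these cells by plotting the normalized ratios.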